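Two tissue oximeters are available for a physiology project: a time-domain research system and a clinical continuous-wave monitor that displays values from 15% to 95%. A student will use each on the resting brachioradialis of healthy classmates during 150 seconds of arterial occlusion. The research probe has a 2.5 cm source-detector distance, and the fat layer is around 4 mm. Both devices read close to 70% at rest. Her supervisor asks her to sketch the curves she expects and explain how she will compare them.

**1. What should her sketches show?**

The time-domain curve should descend about 4 percentage points per minute. Using minimum = baseline − rate × time, she gets 70 − 4 × 2.5 = 60%, provided the descent stays linear. After release, it should climb about 1 point per second and overshoot.

The clinical curve may descend two to three times as fast, perhaps into the low 40s, and rebound more sharply. She should look for values specific to that model, since not every continuous-wave device is known to behave this way. Both sketches draw on sparse evidence and need checking in a few practice runs.

**2. Why shouldn't the deeper-sensing device show the faster fall, or at least the rate calculated from metabolism?**

A displayed saturation reflects both the tissue the light visits and the calculation applied to it. A time-domain system measures scattering, but its bulk fit still includes skin and fat, which use little oxygen. A continuous-wave monitor depends on scattering assumptions that may bias it. Either could contribute, although the cause of the gap is unproven. Reasoning from depth or metabolism alone can more than double the predicted time-domain slope, so measurements from a matching setup are the better starting point.

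**3. How should she run the comparison?**

She should use the same muscle site, note its fat thickness, and check that the finger pulse disappears on each inflation. She should retain the fixed duration, as a 40% target could require over seven minutes on the research system. For each trace, she fits the first minute of decline and the rise from release back to baseline.

Next, she aligns the traces and plots their difference against their mean across all phases. Agreement at rest can coexist with large saturation-dependent gaps that an offset cannot remove. Finally, she flags plateaus at 15% or 95%, which distort minima and overshoot areas. Without a gold standard, she can report agreement but cannot rank accuracy.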